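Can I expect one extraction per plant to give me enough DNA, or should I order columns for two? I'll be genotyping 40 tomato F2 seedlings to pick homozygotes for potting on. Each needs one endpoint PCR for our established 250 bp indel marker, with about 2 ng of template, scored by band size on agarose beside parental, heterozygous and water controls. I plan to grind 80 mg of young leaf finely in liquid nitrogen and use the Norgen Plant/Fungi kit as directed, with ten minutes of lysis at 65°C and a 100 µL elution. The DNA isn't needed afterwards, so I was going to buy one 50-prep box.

At 2 ng per reaction, a 100 µL eluate needs to contain only 200 ng for a single microlitre to supply the PCR. Column extractions from 80 mg of young leaf generally yield micrograms. Even a disappointing recovery of half a microgram would provide 250 reactions' worth of template, and each plant needs one.

Is there any reason those ordinary yields would not apply here? Plant kits are designed around modest amounts of soft, thoroughly disrupted tissue, and they struggle when the material is woody, old, mucilaginous or overloaded. Young tomato leaf is rich in nuclei, 80 mg is a normal load, and fine grinding in liquid nitrogen breaks the walls before the buffer arrives. Ten minutes at 65°C is therefore being asked to do just the job it was intended for.

Could purity be limiting instead? Tomato leaves contain phenolics and polysaccharides that can inhibit PCR, but the column washes remove much of this material, and the small template requirement means very little eluate enters the reaction. A second identical extraction would carry much the same contaminants anyway. Shearing from grinding is also irrelevant, since the fragments will be far longer than a 250 bp target.

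What about choosing the wrong seedlings? Losing one allele by chance becomes a concern with only a handful of template copies, whereas 2 ng of tomato DNA contains about two thousand haploid genomes. The marker is established, and the parental and heterozygous controls will show whether the bands resolve. Because scoring depends on size, a failed reaction gives a blank lane that cannot be mistaken for a homozygote.

That leaves the occasional dropped tube or clogged column. Forty plants leave ten spare preparations, or seven if the three control DNAs also need extracting, and the seedlings will still be there to sample again. With no later use for the DNA, duplicates would only double the grinding.

One extraction per plant should be ample, so buy the single 50-prep box.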